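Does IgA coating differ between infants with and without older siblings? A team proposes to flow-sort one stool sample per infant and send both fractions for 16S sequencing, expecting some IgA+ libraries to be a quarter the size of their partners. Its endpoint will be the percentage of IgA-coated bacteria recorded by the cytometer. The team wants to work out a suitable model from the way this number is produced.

The cytometer counts N bacterial events, of which K are IgA-positive, giving P = 100K/N. Sequencing later produces read totals R+ and R−.

The imbalance log2(R+/R−) matters for sequence-derived IgA Index profiles, which vary with it even after rarefaction. Here, however, K and N are fixed before either read total exists, so depth cannot affect P.

Each infant thus contributes one percentage to an ordinary regression, P ~ siblings + staining batch + age + sex. Check the residuals and report the sibling difference with its confidence interval, using no depth term.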